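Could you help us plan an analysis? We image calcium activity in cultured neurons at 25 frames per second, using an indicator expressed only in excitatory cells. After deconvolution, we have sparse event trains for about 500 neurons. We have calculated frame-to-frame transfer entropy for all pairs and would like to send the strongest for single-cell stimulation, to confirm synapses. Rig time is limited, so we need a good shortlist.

Your shortlist first needs a check on the direction of each effect. Transfer entropy also rises when an event forecasts silence. Labeling only excitatory cells doesn't exclude these anticorrelated pairs, which are mostly unconnected and could waste much of your rig time.

1. Binarize the events. With 40 ms frames, count the target as active if it fires in the same or next frame, and rescore with mutual information.
2. From those counts, calculate (both active × neither active) − (source only × target only). Record how much of the high-scoring tail is negative and shortlist only positive pairs. If negatives are common, this should be your largest improvement.
3. Refine the survivors by reducing skew with a power transform and regressing out source mean score times target mean score, omitting the pair itself.
4. Set the cutoff using simulated fluorescence from known wiring, since the supporting evidence comes from simulated spikes.

A wrong lag can make real synapses negative. With precise timing and varied delays, I would first scan 1 ms bins and sign at each cross-correlation peak, an untested combination. Your frames are too slow for that, so compare windows in the simulation.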